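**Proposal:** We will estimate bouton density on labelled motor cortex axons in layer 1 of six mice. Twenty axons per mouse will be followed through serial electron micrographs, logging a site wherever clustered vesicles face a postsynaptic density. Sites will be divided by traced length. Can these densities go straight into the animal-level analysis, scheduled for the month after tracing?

**Review:** Bouton counts often rest on appearance, which lets unrelated lumps into the total. In the same way, bumps on purified septin filaments resemble protein domains but are probably bacterial lipid. With fluorescent fills, the equivalent is counting non-synaptic swellings while missing synapses between them. The extent varies from lab to lab, and anyone using fills should check it.

That problem needs swelling to be the scoring criterion, and here it isn't. Sites are recognised by their synaptic machinery along the entire axon, so an empty bulge earns no entry and a synapse on a thin shaft does. Keep the schedule, and analyse the densities as calculated, with the mouse as the replicate.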